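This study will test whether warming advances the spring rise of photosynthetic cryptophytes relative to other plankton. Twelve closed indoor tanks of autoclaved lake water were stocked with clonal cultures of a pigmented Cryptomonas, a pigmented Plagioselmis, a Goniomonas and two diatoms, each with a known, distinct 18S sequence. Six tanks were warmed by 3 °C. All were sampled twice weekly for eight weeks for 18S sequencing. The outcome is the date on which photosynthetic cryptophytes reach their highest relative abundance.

The standard analysis drops CRY1 and Goniomonas and treats the remaining cryptophyte reads as photosynthetic, which can mislead in natural communities because cells without chloroplasts appear to be classified with photosynthetic genera. Although the evidence for this is limited, a field curve should come from cells scored for plastids. These tanks, however, contain only known cultures in sterilized water. The sole aplastidic cryptophyte is Goniomonas, and its sequence identifies it. We will therefore filter by taxonomy as usual.

1. We will match reads to the reference sequences of the five stocked strains.
2. For each sample, we will sum the Cryptomonas and Plagioselmis reads and divide by all eukaryotic reads.
3. We will plot this proportion against time for each tank, showing Goniomonas separately.
4. We will record each tank's peak date and estimate the difference between warmed and control tanks, with a 95% confidence interval and the tank as the unit of replication.

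Results will be reported as relative read abundance, since gene copy number and diatom growth also affect the proportion. No plastid scoring is required.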